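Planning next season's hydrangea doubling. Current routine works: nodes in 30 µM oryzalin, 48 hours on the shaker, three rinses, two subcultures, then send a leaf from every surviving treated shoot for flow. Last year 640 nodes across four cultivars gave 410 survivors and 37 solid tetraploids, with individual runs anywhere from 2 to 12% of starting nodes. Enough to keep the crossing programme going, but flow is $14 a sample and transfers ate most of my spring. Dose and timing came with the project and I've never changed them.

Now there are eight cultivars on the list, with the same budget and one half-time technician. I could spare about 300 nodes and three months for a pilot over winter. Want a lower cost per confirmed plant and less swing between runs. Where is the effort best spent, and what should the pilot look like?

I'd put the effort into culling before transfers and flow, and use the same pilot to test a few treatments. Last year's flow cost $5,740, or $155 per tetraploid, and 91% of the shoots you carried were not keepers.

Use two contrasting cultivars and five treatments: 0, 30, 60 and 150 µM, shaken for 48 hours with equal solvent, and 5 µM in solid medium for six weeks. Three separate runs with 10 nodes per vessel take 300 nodes. Shaking with solvent alone can give a few tetraploids in some plants, so your 6% may not all be due to oryzalin. If 30 µM looks no better than the control, changing the treatment becomes the priority. This will reveal only large gains, so keep your routine unless something wins consistently on tetraploids per starting node. Try 24 hours if higher doses kill too many.

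At the first subculture, score every shoot for thick leaves, delayed growth and guard cell length from a nail varnish peel. Flow them all this once, controls included (about $2,700), then choose a cutoff that retains roughly 90% of tetraploids. Guard cells 20% longer than the cultivar's diploid controls are a reasonable starting point. Culling half the shoots would bring flow to about $85 per tetraploid and halve later transfers. Time the scoring, and if it is too slow, ask about pooling three leaves per sample and retesting positive pools.

Much of your swing may be chance, since a 50-node run averaging 6% will commonly give one to six tetraploids. Larger batches will steady that, while uniform node position, source culture age and single-use stock aliquots should reduce the rest.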